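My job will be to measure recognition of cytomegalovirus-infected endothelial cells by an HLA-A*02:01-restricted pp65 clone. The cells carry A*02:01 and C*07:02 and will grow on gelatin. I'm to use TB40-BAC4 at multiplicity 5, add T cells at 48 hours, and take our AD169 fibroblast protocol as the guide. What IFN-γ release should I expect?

Any number I offer would come from one old laboratory strain. Stocks kept that long have traits of their own, which are easily mistaken for traits of the species. I'm reminded of a wheat mapping line that keeps an unseen scrap of a supposedly deleted chromosome tip, giving positives that other deletion lines don't support.

AD169's extra is its large delivery of pp65, probably the reason presentation survives the evasion protein US11. In fibroblasts, A*02:01-restricted pp65 recognition of TB40-BAC4 can be at background on my schedule, even after IFN-γ pretreatment and with US2, US3 and US6 absent. For endothelium that is only a suspicion, and even fibroblast results vary among labs. Still, I could easily blame the cell type for a difference between viruses.

So I won't promise a scaled-down AD169 response. I'll compare both strains in matched fibroblasts, alongside TB40-BAC4 in endothelial cells, with uninfected and peptide-loaded controls for each cell type. Test supernatants will go in undiluted. An HLA-C*07:02-restricted IE-1 clone should help show whether the infected cells can present anything. Since continuous co-culture with engineered T cells can work in fibroblasts, I'll pilot earlier addition, dose and effectors, each separately.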